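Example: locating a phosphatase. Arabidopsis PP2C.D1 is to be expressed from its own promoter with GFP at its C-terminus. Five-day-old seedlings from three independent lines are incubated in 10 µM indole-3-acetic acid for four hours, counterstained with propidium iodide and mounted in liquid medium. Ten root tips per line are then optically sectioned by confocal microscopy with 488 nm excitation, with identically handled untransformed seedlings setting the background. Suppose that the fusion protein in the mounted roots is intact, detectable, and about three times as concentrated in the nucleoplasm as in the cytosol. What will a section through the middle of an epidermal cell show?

I start with what the confocal measures, which is fluorescence from a small volume in a slice roughly a micrometre thick. Brightness should follow local GFP concentration, so a nucleus several micrometres across should display its threefold enrichment well. Very thin cytoplasm will look somewhat dimmer than its concentration warrants, because the sampled volume also includes wall or vacuole.

Could something else draw the same picture? Propidium iodide is excited at 488 nm and stains the nuclei of damaged cells, but it emits red light and stays outside living cells. Root tips also have little chlorophyll. Without the fusion, I would expect red outlines and faint green background, which the untransformed seedlings will establish. Bleed-through strong enough to mimic GFP would be obvious in them.

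I also wonder whether four hours of auxin could move the protein. It might, and a claim about untreated roots would need a mock comparison. However, the threefold ratio describes the treated, mounted roots, so any relocation is already included and cannot change this prediction.

I therefore expect a section through the nucleus to show bright green nucleoplasm, roughly three times as intense as the cytosol after background subtraction, inside a cell outlined by a red wall. The large nucleolus typical of root tip cells will probably be darker, giving the nucleus a thick ring shape. In meristematic cells, weaker green cytoplasm will surround it, interrupted by small dark vacuoles. In elongating cells farther back, dark vacuole will fill most of the section, confining cytosolic fluorescence to a thin rim, a few strands and the region around the nucleus.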